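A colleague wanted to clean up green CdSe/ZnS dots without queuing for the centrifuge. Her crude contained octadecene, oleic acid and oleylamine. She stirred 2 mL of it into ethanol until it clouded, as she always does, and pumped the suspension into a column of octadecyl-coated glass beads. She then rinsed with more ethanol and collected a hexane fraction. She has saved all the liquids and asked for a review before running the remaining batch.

The loading solvent should change to methanol. Ethanol makes agglomerates that a centrifuge can pellet, but they do not stick to beads on their own, and it leaves less oil on the bed. Methanol stays separate from the crude, so the oil coats the hydrophobic glass and holds the dots there. The size of the loss with ethanol is not established, so she should inspect her saved waste under ultraviolet light.

Before repeating the run, she should shake crude, beads and methanol together and confirm that the beads acquire a glowing coat. She also needs VE, the volume that clears 99.5% of a dye pulse's integrated signal from her column.

She can then condition the nonporous beads with methanol and feed crude alongside methanol, using 2 mL of crude per 24 mL column. About 2 VE of methanol follows. Ethanol belongs only after that, for about 0.5 VE, because it extracts impurities efficiently but can also release dots. Hexane then recovers the product, with a yield of roughly four fifths to be expected.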